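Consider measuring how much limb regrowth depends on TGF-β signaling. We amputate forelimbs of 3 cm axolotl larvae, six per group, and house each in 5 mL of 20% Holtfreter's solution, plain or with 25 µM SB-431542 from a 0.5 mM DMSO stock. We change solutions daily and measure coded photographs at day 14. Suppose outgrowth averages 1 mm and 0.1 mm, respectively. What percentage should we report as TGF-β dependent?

The tempting calculation is (1 − 0.1)/1, or 90%, which assumes that the groups differ only in TGF-β signaling. However, reaching 25 µM from a 0.5 mM stock is a twentyfold dilution. Each 5 mL bath therefore contains 250 µL of DMSO, or 5% by volume, while the controls receive none.

That is roughly 0.7 M solvent, in a medium whose own osmolarity is only a few tens of milliosmoles per liter. Aquatic larvae are usually exposed to about 0.1% DMSO, and seldom more than 1%. With permeable skin, gills and an open wound, these animals will absorb it readily, and daily renewal maintains the exposure for two weeks. Serious toxicity, reduced feeding and possibly death are likely, so the solvent could account for much of the lost outgrowth. Coding the photographs cannot remove this difference, and adding a 5% DMSO control would only compare two groups of sick animals.

A smaller concern is that SB-431542 inhibits the activin and Nodal receptors ALK4 and ALK7 as well as ALK5. This limits how the pathway is named, but is secondary to the solvent problem.

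No percentage should be reported as TGF-β dependent from these data. The 90% reduction belongs to inhibitor plus 5% DMSO, and their contributions cannot be separated, even though a true requirement for TGF-β is plausible. The experiment should be repeated with a 25 mM stock, using 5 µL per 5 mL, against a matched 0.1% DMSO control. The resulting reduction can be reported as SB-431542-sensitive outgrowth.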